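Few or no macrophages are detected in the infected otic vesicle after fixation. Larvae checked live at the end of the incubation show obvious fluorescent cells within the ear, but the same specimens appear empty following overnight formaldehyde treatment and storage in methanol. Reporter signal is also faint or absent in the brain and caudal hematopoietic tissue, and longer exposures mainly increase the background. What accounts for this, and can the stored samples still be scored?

The methanol has most likely denatured the fluorescent protein, possibly compounded by the long fixation. Loss of signal in the brain and caudal tissue too indicates that the macrophages are still present but no longer fluoresce.

The samples can probably be scored after immunostaining. Rehydrate a few through 75, 50 and 25% methanol into PBS with 0.1% Tween. Permeabilize with proteinase K (10 µg/ml for about 30 minutes at 3 dpf), postfix for 20 minutes and block. Incubate overnight at 4°C with an antibody against the reporter, such as anti-GFP or anti-mCherry at about 1:500, then use a far-red secondary to avoid autofluorescence.

Process the rest once brain and caudal macrophages are clearly visible, and do not record unstained ears as zeros. Anti-L-plastin is a fallback, although it also labels neutrophils. Fluorescent bacteria may need their own antibody.

For future batches, either score live or fix in fresh, methanol-free 4% paraformaldehyde for about two hours at room temperature (standard formalin contains methanol). Store in PBS at 4°C in the dark and image within a few days. Checking a few larvae live, after fixation and after methanol will confirm which step removes the signal.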